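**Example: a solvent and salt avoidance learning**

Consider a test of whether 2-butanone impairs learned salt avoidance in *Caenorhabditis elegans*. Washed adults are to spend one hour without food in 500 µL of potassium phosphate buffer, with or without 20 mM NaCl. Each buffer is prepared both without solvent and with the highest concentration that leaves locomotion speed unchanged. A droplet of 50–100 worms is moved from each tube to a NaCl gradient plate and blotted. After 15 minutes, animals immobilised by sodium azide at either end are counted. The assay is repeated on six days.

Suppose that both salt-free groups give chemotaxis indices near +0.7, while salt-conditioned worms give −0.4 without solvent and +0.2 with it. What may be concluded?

Learning is measured here as the difference between worms starved with salt and worms starved without it. Without solvent, conditioning shifts the index from +0.7 to −0.4, a change of 1.1. With butanone, it shifts from +0.7 to +0.2, a change of 0.5.

One concern is that the solvent disrupts salt sensing or steering, which normal speed alone would not exclude. Disoriented worms would score nearer zero and appear to have learned less. However, a defect large enough to erase avoidance should also weaken attraction, and solvent-treated worms from salt-free buffer still score +0.7. Disorientation would also not turn a negative index positive.

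Another concern is that butanone is itself an odorant, and some will travel with the droplet. After blotting, the small, volatile residue lies at the origin and favours neither end of the gradient. It would have to shift the index by 0.6, yet the same carryover produces no shift in the salt-free group. Likewise, any learned response to butanone has no directional cue to act on in the test.

Provided the pattern holds across the six days, 2-butanone at this concentration impairs learned salt avoidance, reducing the conditioning effect by a little over half while sparing speed and unconditioned salt attraction. Some learning remains, since +0.2 is well below +0.7. The result establishes the behavioural impairment, leaving open whether the solvent acts on the formation of the memory or on its expression.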